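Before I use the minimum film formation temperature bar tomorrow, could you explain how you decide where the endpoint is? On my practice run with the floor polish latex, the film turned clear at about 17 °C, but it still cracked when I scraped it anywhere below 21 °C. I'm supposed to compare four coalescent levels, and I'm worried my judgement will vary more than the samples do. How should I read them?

Use the lowest temperature at which the film is both clear and free of cracks before you touch it. If your undisturbed film was continuous at 17 °C, that is your MFFT. Scraping also tests toughness, and a hard polish polymer can chip even after forming a film, so record 21 °C separately as a cohesion limit.

To keep the readings consistent:

1. Mix in the coalescent today so it can partition overnight, and have someone code the samples.
2. Let the gradient stabilise, then draw the samples side by side with one applicator, typically 75 µm. Keep the dry air flow constant.
3. Read at a fixed time once all the tracks are dry, usually after about an hour.
4. Use a low-angle lamp and a magnifier, moving from the warm end to the first haze or cracks. Ignore the edges, and photograph the bar.
5. Scrape last, with the same tool and stroke.
6. Do three runs, swapping lanes each time.

Expect repeatability of about 1 to 2 °C. Useful coalescent steps usually shift MFFT by several degrees, so plotting it against dose should show the trend. If the boundary is diffuse, record both limits and compare midpoints. If a track is clear throughout, rerun it over a colder range.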